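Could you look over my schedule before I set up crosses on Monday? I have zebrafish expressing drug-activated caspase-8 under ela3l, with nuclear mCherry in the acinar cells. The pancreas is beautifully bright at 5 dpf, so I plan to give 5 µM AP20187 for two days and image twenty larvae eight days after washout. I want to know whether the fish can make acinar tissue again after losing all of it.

Move the treatment to 7–9 dpf and keep the dose. Despite its brightness, acinar tissue proliferates rapidly until about 7 dpf. On your schedule, expect roughly a twentieth of it to remain and regrow promptly, probably because immature cells express the transgene only after washout. Extra drug cannot reach such cells.

Add earlier sampling too, as partial and complete ablations can look alike by day 8. Collect larvae on days 0, 2, 4, 6 and 8 after washout, with EdU for the preceding 48 hours, and divide treated volume by age-matched control volume.

Assess loss on days 2–4, once debris has had time to clear. Count mCherry nuclei and confirm with ela3l and trypsin qPCR. Cells positive for both mCherry and EdU should be nearly absent through day 4; otherwise, try starting later. Expect recovery to pick up around days 6–8.

Finally, stain for carboxypeptidase A or cross in a ptf1a reporter. A handful of ela3l-negative cells persist in the pancreatic head. They probably supply the new tissue, although proving that requires permanent lineage tracing.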